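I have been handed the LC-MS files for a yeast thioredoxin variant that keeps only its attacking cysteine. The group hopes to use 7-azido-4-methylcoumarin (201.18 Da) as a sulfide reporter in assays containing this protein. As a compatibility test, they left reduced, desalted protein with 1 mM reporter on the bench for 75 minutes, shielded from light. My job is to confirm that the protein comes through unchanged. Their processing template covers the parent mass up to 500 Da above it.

Before I sign anything off, I should think about what was in that tube: an exposed, reactive thiol and a millimolar azidocoumarin. That pair can react within an hour at room temperature, with no need for copper or an alkyne. Finding some parent protein would not prove compatibility.

The template needs fixing first. One expected species has lost sulfur and sits at −32.06 Da, outside their range, so I will start the window 100 Da below the parent. I must not confuse it with dehydroalanine at −34.08 Da.

The other expected species is a sulfenamide, formed with release of nitrogen. That gives 201.18 − 28.01 = +173.17 Da. A search for the whole reporter at +201 would miss it.

I will request vehicle-only and thiol-blocked samples, where both signals should vanish. I also want a softer-source injection, because a shift from −32 toward +173 would suggest that the adduct breaks apart during measurement.

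There is too little precedent to say how much this variant will react. A time course at the assay concentration will settle whether the reporter is usable.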